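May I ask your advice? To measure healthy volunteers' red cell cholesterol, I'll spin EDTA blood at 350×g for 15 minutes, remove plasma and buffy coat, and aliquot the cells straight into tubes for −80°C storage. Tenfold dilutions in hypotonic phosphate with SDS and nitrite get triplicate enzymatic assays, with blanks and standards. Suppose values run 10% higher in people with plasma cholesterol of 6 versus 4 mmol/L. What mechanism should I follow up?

Let me think about what ends up in the tube. A 350×g spin packs red cells loosely, and you aren't washing them, so plasma will remain between the cells, perhaps 15 to 25% of the volume as a rough estimate. The enzymatic assay will count its lipoprotein cholesterol along with the membrane cholesterol, and blanks and standards won't correct for that.

Is that enough to matter? Red cells contain roughly 3.3 mmol of cholesterol per litre. With 20% plasma, the pellet would read about 3.4 mmol/L when plasma cholesterol is 4, and about 3.8 when it is 6. That is a rise of around 12% with identical cells, essentially your whole effect.

Red cells do exchange cholesterol with lipoproteins, but these samples couldn't demonstrate that, and you can't wash them after thawing because they will have lysed. Their own cholesterol is almost entirely unesterified, so finding cholesteryl ester in the aliquots would point to carryover.

The mechanism to follow up is trapped plasma. Wash fresh cells three times in isotonic saline before freezing, normalise to haemoglobin or cell count, and see whether any difference survives.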